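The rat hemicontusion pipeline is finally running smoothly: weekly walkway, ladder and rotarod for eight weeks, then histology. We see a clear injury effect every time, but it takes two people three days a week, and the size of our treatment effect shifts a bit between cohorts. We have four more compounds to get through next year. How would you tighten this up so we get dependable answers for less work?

I'd cut testing to baseline and weeks 1, 4 and 8, and make ladder errors of the affected limb at week 8 the single primary outcome. Drop rotarod, or keep it for week 8 only if it has shown something the others missed, and keep the walkway for two or three preselected measures. That should more than halve the work. Check first by reanalysing your old cohorts with only those sessions, and add week 2 if speed of recovery matters.

Some movement in effect size is expected with small groups. Plot each cohort's estimate with its confidence interval, and if the scatter fits that uncertainty, there is nothing to fix. If it doesn't, look at injury severity first, then changes of surgeon, scorer or drug batch. Set impact force and displacement limits in advance, and randomise within surgery day, balancing on an early deficit score if dosing starts later.

For next year, test two compounds at a time against a shared concurrent vehicle group about 1.4 times the size of each treatment arm. Spread each comparison over two cohorts, include cohort in the analysis, and power it from your pooled variance for the smallest effect worth pursuing. Keep only a few shams.

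Score videos blind and in batches, bank every cord, and limit routine histology to spared tissue. Spend the time saved repeating any winner in a fresh cohort. If a compound could alter pain, or its walkway and ladder results disagree, add von Frey and thermal tests to that repeat, since guarding sore paws may look like weakness on a walkway.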